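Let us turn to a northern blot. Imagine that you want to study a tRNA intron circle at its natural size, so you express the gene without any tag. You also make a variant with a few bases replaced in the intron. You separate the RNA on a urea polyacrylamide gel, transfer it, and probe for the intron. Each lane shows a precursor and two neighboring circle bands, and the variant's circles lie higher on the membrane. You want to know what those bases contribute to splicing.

Many of you will want to say that higher means longer, so the enzyme cut somewhere else. But the membrane only records what happened in the gel, and a small circle can keep some structure in urea. Replace a few bases and it may travel more slowly with exactly the same junction. You can even get two bands from circles whose junctions read identically. So think first of conformation or base modification. I should stress that neither has been shown to be the cause, and we have too little evidence to say how big such shifts can get.

How do you find out where the cuts are? Begin on paper, with the circle each gene should give if nothing moved. Notice that your replacements are inside it. Now make cDNA and amplify with primers pointing away from each other. Reverse transcriptase can lap a circle several times, so products separated by one circle length support circularity.

Then comes the step that matters most. Sequence the junctions, and line each up with the precursor it came from. Have exon bases appeared? Have intron bases disappeared? Either means a changed boundary. Read several clones, because a rare product can be buried in a bulk trace. Do this for every shifted variant, as some may really move a cut.

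How much gets spliced is another matter. Take circle over circle plus precursor in each lane, using independent biological samples. Reprobe for a loading control and compare both species with it, since a decaying precursor flatters your fraction. Check detection too. With an aptamer you would test for dimming, and here you test probe binding. Run both precursors transcribed in vitro and compare their ratios of probe signal to total RNA stain.

What do you write? Before sequencing, you write that the variant is slower and the cause is unknown, without mentioning cleavage. If the junctions match, you write that no change in splice sites was detected.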